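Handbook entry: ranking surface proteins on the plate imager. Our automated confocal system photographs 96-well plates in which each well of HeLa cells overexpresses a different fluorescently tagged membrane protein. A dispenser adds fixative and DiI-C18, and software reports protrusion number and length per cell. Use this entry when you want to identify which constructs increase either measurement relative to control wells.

1. Segment protrusions using the protein's tag. DiI can leave induced tubules unfilled, so uniform staining may penalize real hits.
2. Give control wells an identically tagged, non-tubulating surface membrane protein, so that tracing is comparable.
3. If the software requires a common stain, combine red tags with NBD-C6-sphingomyelin, which reaches tips better. Verify it against the tag, because the evidence comes from one protein.
4. Image test and control wells before and after fixation, which can itself remove or shorten protrusions. If tag-based counts or lengths decrease, run the screen live.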